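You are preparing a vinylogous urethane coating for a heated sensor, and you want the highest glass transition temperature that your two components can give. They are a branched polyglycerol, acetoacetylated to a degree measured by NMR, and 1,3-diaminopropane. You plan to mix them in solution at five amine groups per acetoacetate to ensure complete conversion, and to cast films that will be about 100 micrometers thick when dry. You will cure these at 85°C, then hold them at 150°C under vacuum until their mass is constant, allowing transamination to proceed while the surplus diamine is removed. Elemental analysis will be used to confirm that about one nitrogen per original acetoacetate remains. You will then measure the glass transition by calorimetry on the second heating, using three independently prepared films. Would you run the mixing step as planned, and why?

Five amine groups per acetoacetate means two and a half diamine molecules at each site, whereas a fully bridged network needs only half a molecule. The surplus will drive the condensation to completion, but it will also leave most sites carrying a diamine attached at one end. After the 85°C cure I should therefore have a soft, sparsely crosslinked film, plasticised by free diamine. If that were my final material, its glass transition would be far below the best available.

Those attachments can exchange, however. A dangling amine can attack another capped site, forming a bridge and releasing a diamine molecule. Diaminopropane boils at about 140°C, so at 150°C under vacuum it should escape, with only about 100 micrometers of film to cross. Escape is therefore plausible, but I have assumed that a capped site simply waits for a partner. Its free amine is tethered beside the very carbon that amines attack during exchange. Counting that carbon, both nitrogens and the propylene spacer gives six atoms, so it could readily close into a hexahydropyrimidine, using up the site without forming a bridge.

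This argument identifies a risk without giving its size. For that I depend on a small set of experimental results for acetoacetylated polyglycerol, in which diaminopropane feeds as high as mine give a lower final transition than nearly stoichiometric ones. Thin films and vacuum at 150°C do not prevent the decline, and nitrogen analysis can still read about one per site. Cyclisation probably accounts for it, though the evidence is indirect.

I would change the mixing step to 6 mmol of diamine per 10 mmol of acetoacetate, giving 1.2 amines per site, and leave the heating unchanged. A short series between 1.0 and 2.5, measured by calorimetry, would locate the peak for my batch. I would judge crosslinking by solvent swelling, since the right nitrogen content does not prove that the chains are joined.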